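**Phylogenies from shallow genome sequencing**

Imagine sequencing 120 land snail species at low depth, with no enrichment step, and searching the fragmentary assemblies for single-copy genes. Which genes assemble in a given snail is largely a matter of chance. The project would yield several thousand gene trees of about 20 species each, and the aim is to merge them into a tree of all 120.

The standard choice, hybrid weighted ASTRAL, can lose its advantage on genes this incomplete. Under simulation it surpasses unweighted ASTRAL-III with 20–60% of species missing at random, yet falls behind at 80%. The reason is unknown. ASTRAL-III has a weakness of its own, and beyond 90% missing it can overlook roughly a third of the branches.

These snail genes lack about 83% of species, in no particular pattern. Analyze the original gene trees with Asteroid and unweighted ASTER in addition to ASTRAL-III. Report the relationships they share, and present persistent disagreements as uncertain.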